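Around the molt, a shore crab's pericardial organs become nearly transparent and tear easily. One hormone that they store is concentrated in small regions readily lost during dissection. An incomplete organ can therefore appear to have released almost all of it, while an evenly spread control peptide looks normal.

A gentle spin to clear worms ground without detergent sets a similar trap. Membranes sediment with their attached proteins, so a mutant in which more of a protein sediments appears to contain less. Both procedures lose a particular portion of the target, and lose it unequally between groups.

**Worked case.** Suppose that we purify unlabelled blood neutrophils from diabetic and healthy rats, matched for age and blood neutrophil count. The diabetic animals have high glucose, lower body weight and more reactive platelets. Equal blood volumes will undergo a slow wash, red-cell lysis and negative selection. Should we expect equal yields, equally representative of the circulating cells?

The comparison comes after a discard, so any group difference in what accompanies the waste will pass for a difference in the source. Selection stands where dissection and clearing stood, and platelet-bearing neutrophils are the portion at risk. Reactive platelets bind leukocytes more readily, so the diabetic rats may yield fewer cells, skewed toward those without platelets. For rats this remains a suspicion.

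In mice, neutrophils commonly carry platelets, and this reduces recovery by negative selection, probably because aggregates are removed. Depleting platelets before bleeding, typically with about 2 µg/g intravenous anti-GPIbα, appears to raise yield two- to threefold, although the estimate is imprecise.

In each rat group, measure recovery and the platelet-positive share of neutrophils before and after selection. If aggregates are being lost, and are not themselves under study, pilot approved depletion in both groups with a reagent suited to rats. Accept it if platelets fall by over 90% and recovery improves without neutrophil activation.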